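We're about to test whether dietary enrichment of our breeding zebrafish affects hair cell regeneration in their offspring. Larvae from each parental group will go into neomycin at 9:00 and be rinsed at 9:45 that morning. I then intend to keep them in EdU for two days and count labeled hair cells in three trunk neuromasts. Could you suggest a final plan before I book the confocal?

Go ahead with EdU after the rinse. It needs to accompany the drug when damage is prolonged, as with day-long gentamicin, because precursors may then finish DNA synthesis before washout. Your treatment takes 45 minutes, so the surge of division, roughly 12 to 21 hours later, falls within your labeling period. Use 500 µM EdU, and include undamaged siblings from each parental group to measure normal growth. Stain for EdU, nuclei and otoferlin, average the double-positive counts per larva, and compare the increase over controls between diets, using several clutches for each.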